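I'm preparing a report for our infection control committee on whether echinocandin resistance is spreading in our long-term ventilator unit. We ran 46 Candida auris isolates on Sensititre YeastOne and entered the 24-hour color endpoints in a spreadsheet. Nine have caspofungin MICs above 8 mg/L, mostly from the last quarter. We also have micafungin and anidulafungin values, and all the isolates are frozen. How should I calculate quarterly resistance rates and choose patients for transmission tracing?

Settle those nine results before calculating anything. The dye reports metabolism, and inhibited FKS1 wild-type cells can turn the whole caspofungin row pink, just as mutants do. Your apparent cluster could be a susceptible strain with that behavior.

Retest the nine on fresh plates. At 24 hours, examine any all-pink caspofungin row with a magnifying mirror. Disregard color and record the lowest concentration with about 50% less growth than the drug-free control, noting the endpoint used. Keep an off-scale result only if no well shows that reduction. If a row changes color, take its first purple or blue well.

Next, check the color-read micafungin and anidulafungin MICs for all 46 isolates. Send any with either value above 0.25 mg/L for FKS1 sequencing, since the tentative 4 mg/L breakpoint can miss a third to a half of mutants. This screening threshold rests on limited evidence, so also confirm the nine by sequencing and reference microdilution.

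Then divide patients with confirmed resistance by patients tested each quarter, list unresolved cases separately, and start resistance tracing with the confirmed cases.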